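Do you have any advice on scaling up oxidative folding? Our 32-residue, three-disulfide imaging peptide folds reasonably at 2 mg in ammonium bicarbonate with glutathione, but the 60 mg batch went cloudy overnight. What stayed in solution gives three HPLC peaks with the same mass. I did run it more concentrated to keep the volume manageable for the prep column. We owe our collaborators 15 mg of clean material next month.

The higher concentration is the likeliest culprit. It favors aggregation and intermolecular disulfides, which explains the cloudiness. The three peaks are probably disulfide isomers, provided they are 6 Da below the reduced mass. Co-inject with your good small batch to identify the right one.

I'd fold dilute again and deal with the volume afterward:

- Use your original concentration, or about 0.1 mg/mL, in 0.1 M ammonium bicarbonate at pH 7.8 to 8. Keep the glutathione concentrations that worked, or start with 1 mM reduced and 0.5 mM oxidized, freshly made.
- Dissolve the reduced peptide in a little acidic aqueous acetonitrile and drip it into gently stirred buffer to avoid high local concentrations. Recheck the pH, since residual TFA lowers it.
- Follow acid-quenched samples by HPLC until the profile stops changing, usually within one to three days.
- Acidify slowly to pH 2 to 3, let the CO2 escape, filter, and pump the whole solution onto the prep column. The peptide concentrates at the column head, and 600 mL takes only 40 minutes at 15 mL/min.

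Before committing more material, compare 0.1, 0.25 and 0.5 mg/mL overnight on a small scale, judging by the amount of correct isomer recovered. If even the dilute sample misbehaves, check that the starting peptide is pure and fully reduced, then try 4 °C, 10 to 20% isopropanol, or 1 M guanidine hydrochloride. Dilute any organic solvent to about 5% before loading.

Keep the precipitate and wrong isomers, because much of that is recoverable. Dissolve them in 6 M guanidine hydrochloride with 50 mM DTT at pH 8, leave for one to two hours at 37 °C, then repurify and refold.

Getting 15 mg from 60 mg requires a 25% isolated yield, which could be tight, so I'd start more linear peptide now and fold in two batches.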